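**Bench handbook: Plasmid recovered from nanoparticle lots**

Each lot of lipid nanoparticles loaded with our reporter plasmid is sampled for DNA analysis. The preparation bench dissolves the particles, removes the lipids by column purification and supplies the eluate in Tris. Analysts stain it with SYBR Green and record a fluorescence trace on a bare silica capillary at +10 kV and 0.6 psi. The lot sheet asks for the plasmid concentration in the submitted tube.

1. Check that the tube contains purified eluate. Intact stained particles overlap free plasmid at positive voltage, and separating them requires suppressed electroosmotic flow and reversed polarity. These eluates contain no particles, so that overlap cannot occur.
2. Run at the usual +10 kV and 0.6 psi, since the signal comes from DNA alone.
3. Stain and run plasmid standards in the same elution buffer, because buffer composition can affect fluorescence.
4. Integrate the DNA peaks, read the concentration from the calibration, and correct for dilution to obtain the value for the tube.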